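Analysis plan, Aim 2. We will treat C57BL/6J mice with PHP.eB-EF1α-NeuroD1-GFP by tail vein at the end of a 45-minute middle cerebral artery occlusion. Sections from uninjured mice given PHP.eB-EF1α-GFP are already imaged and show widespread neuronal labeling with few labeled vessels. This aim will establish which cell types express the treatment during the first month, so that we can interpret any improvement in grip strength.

Cell types will be assigned from stroke mice given the NeuroD1 construct itself, at the treatment dose, route and time. Injured and uninjured GFP-only groups will serve as comparisons. Matching capsid and promoter is insufficient, because stroke can shift labeling toward endothelium while NeuroD1 can largely remove that vascular signal. Even an injured reporter group could overstate the endothelial share by tens of times. Evidence for this is narrow, so we will measure it ourselves, co-staining GFP with NeuroD1 and cell-type markers on days 3, 7 and 28.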